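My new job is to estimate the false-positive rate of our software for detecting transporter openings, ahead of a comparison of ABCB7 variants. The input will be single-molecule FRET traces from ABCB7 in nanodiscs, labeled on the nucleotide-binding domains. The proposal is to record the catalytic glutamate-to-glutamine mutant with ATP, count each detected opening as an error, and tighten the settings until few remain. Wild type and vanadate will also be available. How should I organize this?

The error rate is meaningful only if the reference really stays closed. Otherwise I'll tune the software to ignore true openings, and every variant will inherit that mistake.

The mutation alone can't assure me of this. It holds TmrAB shut for many minutes, but adds no closed time to tethered bovine MRP1 in detergent at room temperature. I need to see how ABCB7 behaves. Simply switching to vanadate won't do, because by cryo-EM it leaves ABCB7 in nanodiscs mostly open.

Before touching the settings, I'll record both candidates alongside untrapped wild type, with ligands present. Slower frames and weaker illumination will help me watch for several untrapped closed dwells, although I'll miss some quick events. I'll measure irreversible bleaching apart from FRET drops that recover, then calculate closed occupancy and corrected dwell time for each sample.

I'll calibrate only on a mostly closed sample whose closures clearly exceed those of untrapped wild type and span the traces we'll analyze. If neither qualifies, I won't report its openings as software errors.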